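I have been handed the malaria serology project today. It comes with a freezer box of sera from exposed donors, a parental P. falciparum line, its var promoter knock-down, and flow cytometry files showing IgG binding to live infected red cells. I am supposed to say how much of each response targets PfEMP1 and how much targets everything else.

My answer depends on the baseline lacking PfEMP1, yet about half the binding to a knock-down may still be against it. Without an SBP1 knockout, I should shave the knock-down cells with 10 µg/mL trypsin for 15 minutes at 37 °C, inhibit, wash and restain. That reportedly spares RIFINs, whereas 1 mg/mL cuts them. After background subtraction, I will divide this signal by mock-treated parental binding to get the other-antigen share and assign the rest to PfEMP1. Support is thin, so I will titrate for a plateau and blot for RIFIN survival.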